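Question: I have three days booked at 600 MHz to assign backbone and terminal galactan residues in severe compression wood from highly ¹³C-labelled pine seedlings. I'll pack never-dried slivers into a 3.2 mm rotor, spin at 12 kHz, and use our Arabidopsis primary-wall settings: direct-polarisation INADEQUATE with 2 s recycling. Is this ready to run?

Best answer: Those settings assume that a polymer moves as freely in your new tissue as in the old one. Any experiment tuned to moving molecules loses its advantage when their surroundings hold them still, because their different conformations no longer average into narrow lines.

Galactan is mobile in primary walls, but relatively immobile and disordered in compression wood, even if never dried. Expect broad signals overlapping cellulose, and little to show for three days beyond backbone C3 and C4 and some terminal C4 and C5. INADEQUATE with cross polarisation (CP) won't complete the assignment either.

Use the booking for CP proton-driven spin diffusion, with 1 ms ramped contact, 30 ms mixing and 2 s recycling. Pack a second rotor with opposite wood, which has little galactan, and record and process it identically. Take slices at galactose C4: 78.5 ppm for the backbone and 69.5 ppm for the terminal residues. At each, subtract the opposite-wood slice from the compression-wood slice, first matching cellulose at 89 ppm. Then vary that scaling, and read each residue's shifts from the peaks that stay put.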